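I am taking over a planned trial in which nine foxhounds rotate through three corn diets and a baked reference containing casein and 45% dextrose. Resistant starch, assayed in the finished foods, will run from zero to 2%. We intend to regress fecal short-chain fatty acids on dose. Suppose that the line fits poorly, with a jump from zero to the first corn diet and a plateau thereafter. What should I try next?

Most people would wonder whether cooking had erased the dose differences, but we are measuring them after cooking. I notice instead that the whole response would rest on one point, the only one made from different materials. When the zero of a series is prepared in its own way, side effects of that preparation can pass for the steep start of a curve.

My zero is loaded with sugar. At 45%, dextrose can give dogs diarrhea, probably through osmosis, with depressed fatty acids, higher pH and altered flora. If I simply fitted a saturating curve, I might announce that a trace of resistant starch delivers its full benefit, when I had only compared well dogs with ill ones.

Since labs disagree about this effect, my next move is to check the kennel records. I will list stool scores, fecal dry matter, intake and weight change for each diet, then examine every pairwise contrast. If the reference causes diarrhea, I will name that as the likely reason for the jump and refit using only tolerated diets. A flat line is plausible there, and I will report it as applying to this limited dose range.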